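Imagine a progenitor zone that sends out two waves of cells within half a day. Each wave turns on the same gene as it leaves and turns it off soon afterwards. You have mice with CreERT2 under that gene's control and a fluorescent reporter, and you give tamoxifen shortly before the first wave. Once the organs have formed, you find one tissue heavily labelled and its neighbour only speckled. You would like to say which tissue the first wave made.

The quick answer, that the heavily labelled tissue came first, may have the order backwards. One dose acts for at least a day, so both waves met the drug. If the gene is weaker in the first wave, those cells have less Cre, and the second can be labelled severalfold more completely. Dosing earlier still just pairs fading drug with weak Cre, giving sparse label without any guarantee of sparing later cells.

So ask which tissue loses its label first. Use two-hour matings, check stages by morphology, and dose each litter a few hours later than the last. Divide labelled area by total area in each formed tissue, comparing within embryos. Cells that have already switched the gene off escape labelling, so the first tissue to drop out came from the first wave.

Also stain both stages together and compare nuclear Cre. Its link to efficiency is correlative, and a steady or falling driver may show no such bias. If you need to mark the first wave directly, find a driver the second never expresses.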